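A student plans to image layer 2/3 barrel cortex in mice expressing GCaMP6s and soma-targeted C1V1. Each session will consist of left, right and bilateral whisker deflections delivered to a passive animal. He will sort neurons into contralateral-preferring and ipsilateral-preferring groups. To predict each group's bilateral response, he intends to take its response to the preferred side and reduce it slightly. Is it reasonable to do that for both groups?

**1. When is it a mistake to mark down both groups?**

It is a mistake when predicting directly photostimulated cells during bilateral deflection in a mouse doing the task. There, contralateral-preferring targets average the total of their light-only and whisker-only responses, while untuned and ipsilateral-preferring targets land some 0.1 ΔF/F beneath it. Marking down every class would put the well-driven targets too low.

**2. Which detail settles the present case?**

The sessions contain only whisker deflections. Although the mice express an opsin, no cell is photostimulated, so there is no light response to add. The second input is touch on the opposite side, and that lowers the preferred-side response in both tuned groups. Even contralateral-preferring neurons drop slightly. A reduction is therefore right whatever circuit produces the drop.

**3. How should he proceed?**

He should assign preference from the left and right trials, average each group's preferred-side response, and use interleaved bilateral trials to size each group's reduction. He can then go ahead as intended and lower the prediction for both groups.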